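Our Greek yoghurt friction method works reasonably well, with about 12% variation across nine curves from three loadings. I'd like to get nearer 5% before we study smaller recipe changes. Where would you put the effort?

I'd put the effort into sample preparation and loading, which is usually the largest source of scatter with Greek yoghurt. First check your nine curves at two or three relevant speeds, comparing the spread within each loading with the spread between loadings for the same sweep number. You really have three independent replicates, so that 12% is only a rough estimate.

If the loadings differ, standardise the yoghurt's history, because stirring breaks down a gel that only partly recovers. Use one batch at a fixed age, fold the whey back in with about 20 slow strokes, and portion it into sealed pots. Load the same mass, enough to cover the contacts, and keep the time from stirring to testing constant, including five minutes covered at test temperature.

If the sweeps within a loading differ, look at their order. Shear and warmth may change the yoghurt with each sweep, which would inflate your 12%, so average only same-numbered sweeps across loadings. Keep the first, since it may show recipe differences that fade later. That isn't certain for yoghurt, so check with fresh loadings on the same cleaned surfaces. An odd first sweep that returns each time suggests the sample is changing, while one confined to new surfaces is running-in and can be discarded. A steady drift can also mean drying, protein deposits or yoghurt clearing from the contact. Use a humidified cover, shorten the run and lower the top speed. If the drift persists and varies between loadings, take just one sweep per loading on surfaces already run in.

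Surfaces come next. Run three loadings of a reference oil, cleaning or changing surfaces as usual. If those scatter nearly as much as the yoghurt, concentrate on the rig. Use elastomer pieces from one batch, seat them identically, and clean with detergent and water before ethanol, which can fix protein in place.

Then test the revised method with six loadings over two days, averaging each sweep's friction over a speed band chosen beforehand and avoiding the slowest points if they're noisy. You may level off nearer 7 or 8%, which is still useful. At 8%, six loadings give a standard error of about 3%, and about eleven per recipe will usually detect a 10% difference. For the real study, randomise the order, run a daily control and make each recipe more than once, since fermentation differences can outweigh a small recipe change.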